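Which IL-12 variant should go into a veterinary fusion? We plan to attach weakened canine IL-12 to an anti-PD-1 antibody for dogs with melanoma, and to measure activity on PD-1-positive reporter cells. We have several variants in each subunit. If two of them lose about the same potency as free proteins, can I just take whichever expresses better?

Best answer: Low potency can come from poor attachment or poor signaling once attached, so equally weak variants needn't respond equally to targeting. With mouse and human IL-12 on PD-1-positive reporters, anti-PD-1 strongly boosts a p40 mutant that binds cells poorly, but does essentially nothing for a p35 mutant that still binds them. That pattern isn't established for canine variants, so use it only to rank yours. Compare their binding with wild type by flow cytometry on cells carrying both receptor chains, leaving anti-PD-1 off. Try poor binders that still signal first, and keep those whose targeted fusion clearly outperforms a matched irrelevant-antibody fusion in a reporter titration.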